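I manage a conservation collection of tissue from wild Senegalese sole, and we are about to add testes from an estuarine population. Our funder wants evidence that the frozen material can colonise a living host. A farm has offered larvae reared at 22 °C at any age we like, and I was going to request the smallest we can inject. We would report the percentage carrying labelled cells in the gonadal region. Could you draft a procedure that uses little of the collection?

Ask for larvae that will be entering metamorphosis on injection day. This choice will do most to spare your collection. Smaller fish are attractive because they should be less able to reject foreign cells, but only about a tenth or fewer become colonised, and the same is true once metamorphosis is finishing. At its onset you can hope for about a quarter. The wrong hosts could therefore make sound tissue look poorly preserved.

1. Bank the testes as fragments in L-15 containing 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. In this medium, fragments preserve cell membranes better than suspensions do.
2. Calculate the order from larvae injected = positives wanted / (survival × 0.27). For 15 positives and an assumed survival of 0.7, that is about 80 fish, before spares and controls.
3. Have them delivered early, hold them at 22 °C and aim for day 10 after hatching. Check them every morning, and choose fish near 5.2 mm that have just begun to transform. Slight movement of the eye is acceptable, but complete settlement means you are late.
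4. Once the hosts are ready, thaw only the fragments you need, dissociate them and mark the cells with PKH26.
5. Sedate the larvae for one minute in seawater with 75 mg/L MS-222. Place about 13 nL in the peritoneal cavity using a needle ground to a 40–60 µm opening.
6. Maintain several tanks at about 20 °C, including untreated siblings as a reference for deaths and natural fluorescence.
7. At three weeks, express the fish with marked cells in the gonadal region as a percentage of those examined. List survival separately.

The best day is not firmly established, so rehearse with farmed donor tissue around that date. Tell your funder that this assay demonstrates colonisation, while recovery of wild-line gametes remains to be shown.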